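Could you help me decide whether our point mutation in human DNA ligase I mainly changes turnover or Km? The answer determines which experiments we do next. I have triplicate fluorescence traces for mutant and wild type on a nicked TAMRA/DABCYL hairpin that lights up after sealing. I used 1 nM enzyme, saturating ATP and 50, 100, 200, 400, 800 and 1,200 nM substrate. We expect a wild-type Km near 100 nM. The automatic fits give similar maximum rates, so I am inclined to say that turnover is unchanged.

Hold that conclusion, because half your concentrations may lie where the beacon stops reporting faithfully. Its fluorescence can lag above roughly 300 nM. Including such points should pull both Vmax and Km down by an unknown amount, and could make different enzymes look alike. That threshold is poorly established, so locate your own.

1. Rerun both proteins at 11, 22, 45, 75, 110, 150, 190 and 225 nM in triplicate, even though this reaches only about twice the expected Km. Keep ATP saturating, and reduce the enzyme if the lowest wells deplete too quickly.

2. Include diagnostic wells at 300, 600 and 1,200 nM. Examine the raw traces for a delayed rise or falling rate, and set the cutoff safely below either.

3. Prepare dilution series of nicked and sealed beacon, making the latter with one continuous strand in place of the two short ones. Subtract the nicked calibration slope from the sealed slope to get the conversion factor. Do not count on calibration to correct a delay.

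4. Check any downturn with end-labelled, quencher-free substrate over the full range under matching conditions. Stop early, run a urea gel and compare fraction ligated × substrate concentration. Consider substrate inhibition only if these amounts fall too. Keep high beacon points that show no lag and agree with the gel.

5. Divide the valid initial slopes by the conversion factor, fit v = Vmax[S]/(Km + [S]) for each protein, and calculate kcat = Vmax/[E]. Confirm that dropping the highest retained concentration leaves the estimates stable, and report what you excluded and why.

6. Compare the proteins using confidence intervals. Twice Km gives only two-thirds of Vmax, so turnover is extrapolated and modest differences may remain unresolved. If the mutant's Km approaches or exceeds the ceiling, measure both proteins by gel time courses before choosing your next experiments.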